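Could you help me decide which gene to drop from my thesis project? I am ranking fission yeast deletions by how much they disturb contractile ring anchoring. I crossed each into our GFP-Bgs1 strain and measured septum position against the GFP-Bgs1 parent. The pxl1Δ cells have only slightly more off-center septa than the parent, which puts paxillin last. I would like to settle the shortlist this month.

Keep Pxl1 on the shortlist for now. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, so you have probably underestimated its contribution. The tagged parent cannot correct for this, because its septa are already centered and leave nothing to rescue.

1. Grow wild type and each deletion with and without GFP-Bgs1, in replicate, keeping other markers identical.
2. Stain with Calcofluor White. Measure cell length L and the distance d from septum to nearest tip, then calculate percent offset as 100 × (L/2 − d)/L.
3. Plot the offsets and rank the deletions by their excess of septa above 10% offset, using the untagged strains. Expect roughly a third in pxl1Δ and almost none in wild type.
4. For each gene, subtract the untagged mutant-control difference from the tagged one, with a confidence interval. Negative values indicate suppression.

Do not apply one correction to every gene. The tag reportedly helps an rng2 mutant too, but its effect depends on the mutant, and the pxl1Δ evidence rests on one construct. Your ranking could change.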